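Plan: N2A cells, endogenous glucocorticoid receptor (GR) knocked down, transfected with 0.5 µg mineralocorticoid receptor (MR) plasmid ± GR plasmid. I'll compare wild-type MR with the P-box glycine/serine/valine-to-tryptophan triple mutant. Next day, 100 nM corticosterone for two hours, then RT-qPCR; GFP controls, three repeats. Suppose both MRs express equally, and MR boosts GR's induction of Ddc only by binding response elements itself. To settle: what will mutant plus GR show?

Let's follow the mutant. It is made at the wild-type level, binds corticosterone, which is saturating for MR at 100 nM, and enters the nucleus. Could it still bind the response elements? The P-box belongs to the recognition helix that fits into the major groove, and we have replaced three small residues with tryptophans. Overexpression can compensate for modestly weakened binding, but it is very unlikely to rescue an interface disrupted that badly.

Where else could the mutant go? It could pair with GR or soak up coactivators, lowering induction. For that to matter, it would have to remove a substantial share of active GR or a limiting cofactor. With GR also expressed from a plasmid and strongly activated, a modest dip is possible, but nothing here predicts a large one. Any mutant tethered to GR adds no boost under our assumption.

So we expect mutant plus GR to induce Ddc to about the level of GR plus GFP, and below wild-type MR plus GR. Hormone induction remains, while the extra contribution from MR disappears. The mutant without added GR should resemble the GFP-only knockdown control.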